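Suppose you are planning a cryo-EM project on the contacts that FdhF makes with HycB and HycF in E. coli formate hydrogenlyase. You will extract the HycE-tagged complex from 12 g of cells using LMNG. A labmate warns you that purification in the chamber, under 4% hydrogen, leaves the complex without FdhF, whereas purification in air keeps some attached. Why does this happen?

1. What explains the loss? Chamber purification does remove essentially all FdhF. Weaker binding by the hydrogen-reduced complex is the front-runner, ahead of other handling effects or artificial stabilization by oxidation in air.

2. Would high hydrogen uptake show that FdhF had survived? No. The depleted complex is about 20 times more active than air-purified material, whose [NiFe] site is impaired.

3. Which preparation should you choose? Anaerobic material suits activity and active-site work. For your contacts, purify in air, verify that FdhF co-elutes, and report the structure as air-exposed.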